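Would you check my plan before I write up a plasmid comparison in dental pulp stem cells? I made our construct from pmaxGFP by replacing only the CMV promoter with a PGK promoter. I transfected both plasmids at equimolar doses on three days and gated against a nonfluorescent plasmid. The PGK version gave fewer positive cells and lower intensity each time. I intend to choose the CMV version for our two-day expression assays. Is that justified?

You changed only the promoter, so both plasmids carry the same GFP in the same position with the same translation start context. That makes your direct comparison valid.

A kit control can look misleadingly good when its competitor carries another reporter, even the closely related TurboGFP, because dimmer cells slip below the gate. In that case you would need to put one reporter into both vectors. Your plasmids already meet that condition, and no further cloning is needed.

For each day, divide the PGK value by the CMV value for percent positive and for intensity. Report the three paired ratios for each measure, with representative histograms showing the gate and any overlap with the negative peak. Since both readouts favor CMV on every day, go ahead and use it for these short assays.

Describe the result as stronger expression and more detectably expressing cells. A weaker promoter can lower the positive count with no change in DNA entry, so a statement about delivery would need its own uptake measurement.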